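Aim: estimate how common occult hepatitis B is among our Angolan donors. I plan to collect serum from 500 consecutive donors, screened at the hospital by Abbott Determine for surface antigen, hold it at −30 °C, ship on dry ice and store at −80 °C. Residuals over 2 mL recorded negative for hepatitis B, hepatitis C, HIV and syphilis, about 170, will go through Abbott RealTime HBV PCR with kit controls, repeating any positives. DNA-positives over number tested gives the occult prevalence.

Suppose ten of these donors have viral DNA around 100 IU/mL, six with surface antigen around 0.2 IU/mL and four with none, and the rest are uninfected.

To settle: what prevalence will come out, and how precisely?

The PCR responds to viral DNA whether or not surface antigen is present, so my "occult" label rests entirely on the antigen screen. Determine needs roughly 1 to 2 IU/mL or more, whereas laboratory immunoassays reach about 0.05 IU/mL or below. The six donors at 0.2 IU/mL will therefore almost certainly be recorded as negative and enter the PCR set. Even with no true occult infection, I would see those six, and repeating the PCR would simply confirm them.

Could I lose positives through storage or sampling? At 100 IU/mL, the DNA is about ten times the assay's detection limit and is stable frozen, so I expect all ten to be detected.

Taking all ten to be among the 170 tested, the plan will give 10/170, or 5.9%, with an exact 95% interval of about 2.9 to 10.6%. The true occult figure is 4/170, or 2.4%, with an interval of about 0.6 to 5.9%. That is a 2.5-fold overestimate, which a larger sample would not fix. I would retest every DNA-positive serum with a sensitive laboratory antigen assay, confirmed by neutralisation, and count only the antigen-negative ones as occult, reporting the other six as infections missed by rapid screening.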